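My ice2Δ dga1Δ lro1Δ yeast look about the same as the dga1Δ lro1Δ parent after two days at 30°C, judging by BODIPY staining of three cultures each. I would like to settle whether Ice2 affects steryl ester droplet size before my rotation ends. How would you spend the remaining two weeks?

Most people would image more cells or grow them longer. However, at 30°C this background makes such scant, small droplets that even seipin loss is easily overlooked.

Instead, grow fresh cultures at 37°C for 24 hours, which boosts steryl ester and droplet number. Include a matched sei1Δ strain and a 30°C set, check that all reach stationary phase alive, and compare full size distributions. Ice2 may not respond as seipin does, but "no difference" carries weight only once the warmed parent gains droplets and sei1Δ shows both tiny and supersized ones.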